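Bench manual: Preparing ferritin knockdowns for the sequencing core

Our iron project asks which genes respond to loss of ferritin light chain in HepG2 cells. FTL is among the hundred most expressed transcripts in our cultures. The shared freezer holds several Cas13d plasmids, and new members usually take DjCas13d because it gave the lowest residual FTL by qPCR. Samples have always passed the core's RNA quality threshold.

1. Let abundance decide the enzyme. FTL is plentiful enough to trigger extensive bystander cutting, and DjCas13d can then distort hundreds of genes in samples that pass quality control.
2. Take hfCas13d instead. Expect comparable depletion with much less distortion.
3. If depletion disappoints, change guides first. Diluting DjCas13d does not reliably remove the artifact.
4. Include an untargeted fluorescent protein, because the enzyme ranking has not held in every lab. After one to two days, consistent dimming with the FTL guide, relative to a non-targeting guide on the same enzyme, warns of bystander cutting.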